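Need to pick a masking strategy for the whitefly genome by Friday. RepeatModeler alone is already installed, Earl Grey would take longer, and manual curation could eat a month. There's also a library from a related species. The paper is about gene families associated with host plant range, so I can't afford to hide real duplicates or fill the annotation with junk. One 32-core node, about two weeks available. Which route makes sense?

I'd use RepeatModeler2, filter host genes out of its library, and soft-mask with RepeatMasker. The filtering matters most for your paper, because any de novo repeat finder can mistake a large gene family for a repeat.

Run it on the assembly after removing haplotigs and symbiont contigs, with all 32 threads and -LTRStruct if the dependencies are installed. Allow roughly two to four days.

Then search the consensus sequences with DIAMOND blastx, at an E-value around 1e-10, against insect proteins cleared of transposon entries, and check for transposon domains with TEsorter. Drop those with good host gene hits and no transposon evidence, and inspect any with both. Watch especially for P450s, UGTs, GSTs, carboxylesterases, ABC transporters, cathepsins and chemoreceptors. Include Bemisia proteins, since whiteflies have real genes acquired from plants and bacteria. Keep unclassified repeats that have no host hit. Two days should cover this and a look at the 30 to 50 most abundant families.

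RepeatMasker with -xsmall should take about another day. Soft-masking lets a predictor such as BRAKER extend genes into repeats, and you still have a week spare. After annotation, remove models with only transposon domains, and search your focal families against the unmasked genome with miniprot to recover missed copies.

Add the related library only if it is curated, and put it through the same filter. Alone, it would miss young repeats specific to your species. Earl Grey gives longer, less redundant consensuses and is the better choice if transposons near detox genes become part of the story, but it still needs the host gene screen. Full manual curation only pays for a paper about the repeats themselves.

Before launching the annotation, intersect the mask with miniprot alignments of known detox genes. Any with more than about a quarter of their coding sequence masked will lead you straight to the library entries worth rechecking.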